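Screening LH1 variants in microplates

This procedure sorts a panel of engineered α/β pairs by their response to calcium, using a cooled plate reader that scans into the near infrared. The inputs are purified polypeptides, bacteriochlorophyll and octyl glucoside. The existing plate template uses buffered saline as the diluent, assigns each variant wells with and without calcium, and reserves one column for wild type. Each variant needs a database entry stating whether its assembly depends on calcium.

1. Replace the saline, because this choice matters most. Marginal variants can lose all detectable calcium-free assembly at an ionic strength near 0.06 M and be misclassified as dependent. Aim for about 0.02 M or less.

2. Make the diluent from 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, giving pH 8.5 and an ionic strength of roughly 0.015 M. Do not back-titrate, as that introduces ions. Do not substitute 50 mM phosphate, which contributes about 0.12 M at pH 7.5 and precipitates calcium.

3. Total the ions in each well with I = ½Σcz², where c is molar concentration and z is charge. Include chelators and salt from protein stocks, since these can undo the change of diluent.

4. Load each α with its matching β, because a wild-type partner may fail with an engineered one. Add pigment and lower octyl glucoside from 0.9% through 0.75% to about 0.64%, scanning each time to locate the best B820 subunit formation.

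5. Divide each mixture among an untreated well, a well with 5 mM CaCl₂ and a well with 15 mM NaCl. Both additions contribute 0.015 M, which separates calcium's own effect from that of its salt. Cool to 4 °C to form LH1, and scan again.

6. Run further wells with increasing NaCl. Support for the salt limit is slim, and variants may differ. The wild-type column checks the reagents but cannot validate the diluent, since wild type tolerates salt.

7. Score B820 and LH1 against free pigment, and log peak wavelength separately, because yield can rise without a shift.

8. If a variant assembles without calcium but better with it, enter "enhanced" with the fold change and ionic strength. If yields match, record no gain. If calcium-free wells show no complex, enter "not detected under these conditions", since weak assembly may be below detection.

9. Consider retesting poor assemblers with the donor species' carotenoid, which may help when calcium is present.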